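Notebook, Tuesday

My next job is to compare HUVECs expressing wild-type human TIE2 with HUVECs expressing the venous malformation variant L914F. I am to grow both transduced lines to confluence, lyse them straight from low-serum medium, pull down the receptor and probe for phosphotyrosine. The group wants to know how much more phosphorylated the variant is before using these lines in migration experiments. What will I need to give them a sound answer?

Nobody is adding an angiopoietin here. L914F is strongly phosphorylated without ligand, and that shows up readily on a blot.

I would be wary of blotting alone if I had to declare a ligand inactive from a faint band. After an hour on TIE2-transduced HUVECs, mouse Angpt4 gives a fairly low blot signal even though it raises the phosphorylated share of TIE2 at cell junctions. For that kind of job I would stain and measure the junctions. Mine uses the same cells and the same pull-down, but I am measuring a strong signal from the receptor itself.

So my steps are the ordinary ones.

1. I will grow both lines to the same density and give them the same time in low serum, with empty-vector cells to show the background.
2. I will lyse them on ice with protease and phosphatase inhibitors, including orthovanadate, to preserve the phosphorylation.
3. I will immunoprecipitate TIE2 from equal amounts of protein and include a control IgG sample.
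4. I will run the samples on one gel and probe for phosphotyrosine and total TIE2. Short exposures will help keep the mutant band from saturating.
5. I will divide phosphotyrosine by total TIE2 in each lane. This matters most, because separately transduced lines may carry different amounts of receptor.
6. I will repeat this with three independent sets of cultures and compare the mutant with wild type within each blot. If the wild-type signal is too close to background to give a stable fold change, I will report the two normalized values instead.

Junctional imaging isn't needed to answer the group's question. I will go ahead with the standard immunoprecipitation and blot.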